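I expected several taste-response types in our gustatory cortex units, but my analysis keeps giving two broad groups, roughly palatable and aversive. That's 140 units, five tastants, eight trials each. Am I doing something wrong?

Probably not. Palatability is a strong signal in gustatory cortex, and two broad groups is a plausible result. However, your analysis could be hiding finer types, most likely through time averaging. Identity tends to dominate from about 0.2 to 0.8 seconds after delivery and palatability afterwards, so a window of several seconds favours the split you see. Try those two epochs separately, ending the second at about 2 seconds, or cluster on time courses in 250 ms bins reduced to a few principal components.

Next, check how you choose the number of clusters. Silhouette scores often favour two when smaller groups sit inside larger ones, so inspect a dendrogram and recluster within each group. Use only taste-responsive units, subtract baseline and normalise each unit so that firing rate doesn't drive the grouping.

Noise also limits you, since eight trials gives rough tuning estimates and a rare type may contain only a handful of units. Cluster on four trials per tastant, then see whether the groups keep their profiles in the other four, repeating over many splits.

The quickest check is to decode tastants within a palatability class, such as sucrose versus dilute salt, on held-out trials. If that works but no subgroups replicate, identity is probably carried by graded tuning, and I'd report that alongside the two groups.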